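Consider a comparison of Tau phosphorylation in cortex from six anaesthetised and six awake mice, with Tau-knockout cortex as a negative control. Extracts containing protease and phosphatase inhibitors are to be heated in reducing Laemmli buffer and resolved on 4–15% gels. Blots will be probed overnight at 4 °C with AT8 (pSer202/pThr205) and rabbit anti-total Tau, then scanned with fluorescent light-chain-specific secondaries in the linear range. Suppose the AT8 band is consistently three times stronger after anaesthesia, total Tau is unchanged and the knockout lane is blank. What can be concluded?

Cortical Tau from anaesthetised mice carries about three times as much of the pSer202/pThr205 epitope per unit of Tau. Total Tau is unchanged and detection is linear, so the rise reflects phosphorylation rather than abundance. A mouse antibody such as AT8 might raise concern about endogenous IgG, whose heavy chain runs near Tau at 50 kDa. However, light-chain-specific secondaries ignore that chain, the reduced light chain runs far away at 25 kDa, and the blank knockout lane confirms that the band depends on Tau. The increase is therefore real, whether the anaesthetic produces it directly or through the fall in body temperature that commonly accompanies anaesthesia.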